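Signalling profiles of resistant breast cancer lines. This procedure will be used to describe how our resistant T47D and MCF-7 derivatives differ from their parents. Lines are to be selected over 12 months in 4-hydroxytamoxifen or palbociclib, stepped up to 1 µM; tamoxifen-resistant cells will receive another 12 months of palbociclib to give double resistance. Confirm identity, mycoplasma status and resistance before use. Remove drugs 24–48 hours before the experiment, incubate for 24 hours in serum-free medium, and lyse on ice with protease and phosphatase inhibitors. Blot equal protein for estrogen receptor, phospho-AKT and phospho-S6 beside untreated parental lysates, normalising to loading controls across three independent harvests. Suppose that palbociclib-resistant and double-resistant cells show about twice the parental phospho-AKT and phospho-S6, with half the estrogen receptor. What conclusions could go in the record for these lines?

The record can state that the palbociclib-resistant and double-resistant derivatives have about twice the parental phospho-AKT and phospho-S6, and about half the parental estrogen receptor, under drug-free, serum-starved conditions. This profile is consistent with increased basal PI3K–AKT–mTOR signalling and reduced, but retained, receptor expression. Enter the values separately for each T47D and MCF-7 derivative, with the spread across the three harvests.

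The comparison is sound because identity, mycoplasma status and resistance are confirmed beforehand, inhibitors preserve phosphorylation during lysis, and independent harvests show whether the differences recur. Twofold changes are within the reach of a blot exposed in its linear range. Serum starvation reduces external growth factor stimulation in parents and derivatives alike, and the agreement between AKT and the downstream marker S6 strengthens the pathway interpretation.

Only the resistant cells have recently been exposed to drug, which raises the question of whether the blots merely capture its immediate effects. However, withdrawal followed by starvation gives 48–72 hours without treatment. Palbociclib binds reversibly, and these phosphorylation sites turn over within minutes to hours, so direct drug action is an unlikely explanation. Lower receptor levels also appear in the palbociclib-only lines, which have never received tamoxifen. The differences can therefore be recorded as features that persist for at least two to three days after withdrawal.

Because the signals are normalised to loading controls, report them as phosphoprotein abundance rather than as the fraction of AKT or S6 phosphorylated. The procedure describes the lines as they stand after selection and does not test which changes cause resistance.

A suitable entry would read: "Relative to their parents, palbociclib-resistant and double-resistant cells show approximately twofold higher phospho-AKT and phospho-S6 and approximately 50% lower estrogen receptor protein after drug withdrawal and 24 hours of serum starvation (three independent harvests)."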